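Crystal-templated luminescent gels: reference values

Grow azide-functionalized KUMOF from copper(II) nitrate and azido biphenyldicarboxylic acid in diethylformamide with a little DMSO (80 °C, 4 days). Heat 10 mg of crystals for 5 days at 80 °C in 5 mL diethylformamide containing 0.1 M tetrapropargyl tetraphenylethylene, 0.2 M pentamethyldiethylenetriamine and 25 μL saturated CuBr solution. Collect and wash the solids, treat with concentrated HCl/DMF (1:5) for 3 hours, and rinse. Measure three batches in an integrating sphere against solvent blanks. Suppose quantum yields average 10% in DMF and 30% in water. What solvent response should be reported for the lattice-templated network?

Pentamethyldiethylenetriamine is a strong copper chelator, and this framework is held together by copper(II). The bath contains 1 mmol of it, against roughly 0.03 mmol of copper in the crystals. Hot crosslinking alone need not destroy the order, since joining neighbouring linkers can preserve a crystal's shape. However, a roughly thirtyfold excess of chelator at 80 °C should strip the nodes and dissolve the crystals well before the bulky crosslinker can penetrate and fix them.

Released linkers can still click in solution, and copper–amine complexes can couple alkynes if air is present. Any recovered solid is therefore probably untemplated material. Tetraphenylethylene generally brightens when a poor solvent restricts its motion, so stronger emission in water is no evidence of templating.

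No solvent response should be reported for a lattice-templated network. The threefold rise from 10% to 30% describes only the recovered solid. Repeat without the chelator, checking crystal shape and powder diffraction before acid treatment and shape retention afterwards, and then remeasure.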